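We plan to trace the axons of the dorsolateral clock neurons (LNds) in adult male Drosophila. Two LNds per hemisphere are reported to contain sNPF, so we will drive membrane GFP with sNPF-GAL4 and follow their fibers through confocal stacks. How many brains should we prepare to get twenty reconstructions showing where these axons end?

**Check first: whether the driver labels any LNds.** The peptide map suggests five brains would do. However, at least one sNPF-GAL4 line labels under half an LNd per male hemisphere on average, even with antibody-stained 40xUAS-mCD8::GFP. It labels many other neurons, so you could easily trace the wrong fiber.

1. Cross your stock to 40xUAS-mCD8::GFP and entrain the male offspring to a 12:12 light-dark cycle.
2. Fix about five brains at zeitgeber time 20, eight hours after lights-off. Stain for GFP, PDF and Timeless.
3. Look for bright mushroom bodies, which confirm that the cross and GFP stain worked.
4. Locate the LNds by Timeless and position, then count those containing GFP.

**Action.** If about two per hemisphere are labeled, confirm this with your tracing reporter and proceed. If labeling is rare, divide twenty by your mean count per brain to get a minimum number of dissections. If it is near zero, validate another driver first. Reconstruct only axons that you can follow from a Timeless-positive LNd cell body.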